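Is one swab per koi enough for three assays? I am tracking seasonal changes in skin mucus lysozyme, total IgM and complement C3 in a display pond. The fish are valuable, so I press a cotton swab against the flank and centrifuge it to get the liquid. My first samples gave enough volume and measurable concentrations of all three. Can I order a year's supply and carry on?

Check what the swab releases before ordering. Absorbents can retain some proteins and let others through, so a consistent routine can still understate concentrations and lose your weakest seasonal samples. In salmon mucus, wipes tend to preserve specific IgM but lose C5, gauze behaves the other way round, and cotton loses both. That evidence is narrow and cannot choose a material for koi.

Gently scrape mucus from less valuable koi, ideally about twenty. Divide each sample into 300 µL portions. Put these in 0.45 µm spin filters with comparable amounts of each candidate, leaving one filter without absorbent. Spin for ten minutes at 13,000 × g and 4°C. Measure all three targets against standard curves, keeping each fish's portions on the same plate.

Divide each result by its matched control and multiply by 100. For each target, choose a material whose recovery stays high from dilute to concentrated mucus. One swab is enough only if it passes for all three. Otherwise, use separate pieces on fixed, untouched patches, and never pool them.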